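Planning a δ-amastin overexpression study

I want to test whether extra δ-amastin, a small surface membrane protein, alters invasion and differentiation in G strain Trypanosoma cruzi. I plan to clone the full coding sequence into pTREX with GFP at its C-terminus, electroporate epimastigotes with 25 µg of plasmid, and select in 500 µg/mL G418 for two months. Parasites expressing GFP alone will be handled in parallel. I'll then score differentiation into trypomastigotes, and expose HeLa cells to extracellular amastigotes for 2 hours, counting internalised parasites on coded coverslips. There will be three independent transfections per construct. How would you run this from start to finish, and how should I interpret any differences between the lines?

Could the fusion fail to reach the surface? Amastin is a multipass membrane protein, and a C-terminal tag leaves its N-terminal targeting sequence intact. Overexpression may leave some protein inside, but that would undermine the interpretation mainly if little reached the surface. The GFP makes this directly visible during routine line characterisation, so the design can stand.

Clone in frame without the stop codon, sequence, electroporate and select until mock-transfected parasites have died. Confirm full-length fusion by anti-GFP blot and peripheral fluorescence by confocal microscopy, including in amastigotes. Compare growth, then score metacyclic trypomastigotes from cultures matched for density and age. Derive extracellular amastigotes identically from each line, add equal viable numbers to HeLa cells for 2 hours, wash, and distinguish attached from internalised parasites by differential staining. Count roughly 300 cells per coded coverslip, treating each transfection as one replicate.

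The GFP-only lines share the vector, selection and handling. With surface fluorescence confirmed, interpret differences consistent across the three transfections as effects of extra δ-amastin on invasion or differentiation.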